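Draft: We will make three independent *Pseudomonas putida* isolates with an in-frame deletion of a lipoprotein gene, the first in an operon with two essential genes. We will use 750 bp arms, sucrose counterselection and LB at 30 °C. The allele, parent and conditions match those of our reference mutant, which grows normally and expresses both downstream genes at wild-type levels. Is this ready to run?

Comments: The edit falls within a shared unit, where removing one function can impair another and exaggerate the first one's role. A mutation against pairing of the kinase BRAF, for instance, also weakens binding of some drugs. Such collateral damage may explain why *P. aeruginosa* lbcA resists in-frame deletion, and so looks essential, yet accepts a co-oriented resistance cassette.

That would require downstream expression to fall. Your identical allele is viable and leaves it normal, so the unmarked design remains preferable.

1. Introduce the plasmid and select three independent integrants.
2. Grow each without selection and plate on sucrose.
3. Confirm the deletion and vector loss, and freeze one isolate from each.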